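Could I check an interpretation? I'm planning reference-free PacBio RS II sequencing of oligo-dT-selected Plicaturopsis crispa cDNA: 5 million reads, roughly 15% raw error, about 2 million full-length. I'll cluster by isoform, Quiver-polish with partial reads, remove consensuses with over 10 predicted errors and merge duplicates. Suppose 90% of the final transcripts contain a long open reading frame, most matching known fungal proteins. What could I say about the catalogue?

The first thing to weigh is raw error against depth. A 1.5 kb read at 15% error carries roughly 225 mistakes, mostly insertions and deletions, which would wreck its reading frame. But 2 million full-length reads across roughly 10,000 expressed genes average 200 per gene, with another 3 million reads available for polishing. Because the errors are largely random, a few tens of reads should bring a consensus well above 99% accuracy, and moderately expressed transcripts will have that comfortably.

Your cutoff still permits about 0.7% error at that length, and one indel can shift a frame. Could the ORF result therefore be misleading? Random sequence meets a stop about every 21 codons, so although 100-codon ORFs sometimes arise by chance, long ones matching fungal proteins are strong evidence of real coding sequence. Residual errors will truncate some predicted proteins, but they won't manufacture those matches.

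Depth does run out at the rare end. A transcript at one part per million yields roughly two full-length reads, against 200 for one at 100 parts per million, and will often fail your filter. Size-dependent amplification and loading also disadvantage long transcripts. This limits how much of the transcriptome you recover without undermining what you keep.

You could therefore say that you obtained, without a reference, a catalogue consisting predominantly of credible protein-coding transcripts, with 90% containing a long ORF and most of those supported by fungal homology. State your ORF threshold and the exact fraction with matches. The 90% describes the retained transcripts, so it measures neither completeness nor base accuracy, and the remainder may include noncoding RNAs, fragments and frameshifted sequences. If you also want to claim complete proteins or broad coverage, report end-to-end alignment to homologues and recovery of conserved single-copy fungal genes.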